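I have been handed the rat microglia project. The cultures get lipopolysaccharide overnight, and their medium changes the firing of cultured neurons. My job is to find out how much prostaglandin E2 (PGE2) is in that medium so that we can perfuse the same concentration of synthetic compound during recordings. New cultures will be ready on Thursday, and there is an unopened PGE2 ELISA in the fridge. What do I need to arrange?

The usual thing would be to run the kit and copy its answer into the perfusion recipe, but that could overdose the neurons. Activated microglia also make PGD2, thromboxane and other cyclooxygenase products. Antibody recognition of these is the probable reason an ELISA can read notably high in macrophage media. Linear dilution and good spike recovery wouldn't clear the kit, and neither would indomethacin, which removes the whole lipid family.

So I need to book liquid chromatography with tandem mass spectrometry (LC-MS/MS), using an isotope-labeled internal standard.

1. I'll snap-freeze cell-free medium at harvest, with twin aliquots for ELISA, and prepare medium blanks and known PGE2 spikes.
2. Each 1 mL gets 2.5 ng of PGE2-d4 before extraction, so losses cancel out.
3. I'll extract with acidified isopropanol and hexane, again with hexane, and then with chloroform and methanol. The pooled organic layers get dried and taken up in 100 µL methanol.
4. We'll use a C18 column and negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. PGD2 shares the first transition, so I must see authentic standards separate.
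5. I'll keep only peaks with signal-to-noise of at least five and seven or more points across them.
6. A standard curve from that run turns the PGE2/PGE2-d4 area ratio into nanograms. Dividing by the original volume gives ng/mL, and multiplying by 2.84 gives my perfusion dose in nM.

Labs disagree about this bias, and I shouldn't assume it holds for microglia. I'll divide ELISA by LC-MS/MS for each pair, with ratios near one supporting the kit under these conditions only.

If I can't get instrument time, I'll report immunoreactive prostaglandins as a probable upper estimate and titrate downward in threefold steps over a hundredfold range. I won't call that a matched dose.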